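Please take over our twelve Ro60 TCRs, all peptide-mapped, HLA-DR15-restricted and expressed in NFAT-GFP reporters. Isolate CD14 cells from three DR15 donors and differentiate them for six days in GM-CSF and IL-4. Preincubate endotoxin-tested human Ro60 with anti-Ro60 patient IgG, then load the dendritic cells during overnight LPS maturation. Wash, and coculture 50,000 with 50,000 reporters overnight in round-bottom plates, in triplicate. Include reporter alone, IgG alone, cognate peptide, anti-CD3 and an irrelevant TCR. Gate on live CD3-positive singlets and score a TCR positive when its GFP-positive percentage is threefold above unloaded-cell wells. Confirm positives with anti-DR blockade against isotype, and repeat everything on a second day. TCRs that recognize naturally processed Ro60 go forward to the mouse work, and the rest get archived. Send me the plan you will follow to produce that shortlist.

The shortlist rests on a ratio, so we should look at what sits in its denominator. Unloaded dendritic cells are meant to be antigen-free, but Ro60 is a ubiquitous human protein. These cells make it, can deliver it to class II compartments through autophagy, and spend six days eating dead neighbors. They may already display some of our epitopes on DR15.

Suppose, purely for illustration, that a sensitive TCR gives 2% GFP alone, 25% with unloaded cells and 50% with loaded cells. It recognizes naturally processed Ro60 very well, yet scores only twofold and gets archived. Reporter-alone and irrelevant-TCR wells would reveal the raised background, but could not distinguish Ro60 recognition from alloreactivity. Blockade comes only after a positive call, so it would never rescue that receptor.

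Other worries are better covered. Patient IgG could alter the dendritic cells or capture Ro60 from debris, but the IgG-alone wells should expose that. LPS eventually reduces uptake, although antigen supplied during maturation is normally presented well. Cognate peptide and anti-CD3 identify unresponsive reporters, and three donors reduce the chance that one person's processing decides the outcome.

I will follow your protocol with two changes, because I am confident the scoring could discard good receptors, though unsure how many. First, any TCR responding to unloaded cells above its reporter-alone level, unlike the irrelevant TCR, will be held for retesting. That test will use Ro60-knockout and control-edited dendritic cells from the same donor, with protein loss verified, Ro60 added back, and anti-DR against isotype. Second, the shortlist will accept either your confirmed threefold response or a DR-dependent response that falls with Ro60 removal and returns on loading. Activation that persists after knockout will remain unresolved, since it could reflect cross-reactivity or residual antigen. We will archive receptors that respond to peptide but show no convincing response to either endogenous or added Ro60 across the donors and both days.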